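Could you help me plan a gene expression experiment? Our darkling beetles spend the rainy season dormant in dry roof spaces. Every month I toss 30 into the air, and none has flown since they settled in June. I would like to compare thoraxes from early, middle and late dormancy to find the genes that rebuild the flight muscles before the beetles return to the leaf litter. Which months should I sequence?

Before choosing months, check that flight was ever lost. Dormant darkling beetles can ignore tossing while fully able to fly, so there may be no rebuilding to sequence.

Stand an earthen tile in a tray, clear of the walls, and half cover it with water. Put about 20 randomly chosen beetles on its wet, exposed top and count takeoffs. Wetness gives them a reason to leave, and the water blocks walking. Repeat monthly. If they fly throughout dormancy, rethink the project. If none do, confirm muscle loss by dissection before sequencing.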